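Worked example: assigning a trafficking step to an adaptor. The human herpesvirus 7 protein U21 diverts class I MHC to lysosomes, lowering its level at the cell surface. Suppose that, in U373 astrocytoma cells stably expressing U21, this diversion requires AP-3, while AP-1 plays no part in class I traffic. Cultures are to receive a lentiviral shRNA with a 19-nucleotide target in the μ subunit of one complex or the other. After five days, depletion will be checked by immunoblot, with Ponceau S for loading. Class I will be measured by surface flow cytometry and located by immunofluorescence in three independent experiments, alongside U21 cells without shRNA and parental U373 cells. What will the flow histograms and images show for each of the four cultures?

Parental cells will give a bright surface peak, with class I outlining the plasma membrane. U21 cells without shRNA will give a peak shifted well to the left, with class I in perinuclear lysosomal puncta. AP-1-depleted cells will look like those U21 cells. AP-3-depleted cells will shift back towards the parental peak, with fewer puncta and renewed surface staining.

U21 needs AP-3 to divert class I, so without it newly made molecules reach and accumulate at the surface. Five days allows time for both adaptor loss and surface replenishment, although residual AP-3 may leave rescue partial, and untransduced cells may form a dim shoulder. Removing AP-1 leaves the route intact.

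Could an off-target effect alter this pattern? The shRNA would have to silence, by chance, another gene with a strong effect on class I traffic or expression. That is unlikely for any one hairpin, and a general response to lentiviral infection would appear in both knockdowns. With depletion confirmed by immunoblot, the expected result is rescue by AP-3 knockdown alone.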